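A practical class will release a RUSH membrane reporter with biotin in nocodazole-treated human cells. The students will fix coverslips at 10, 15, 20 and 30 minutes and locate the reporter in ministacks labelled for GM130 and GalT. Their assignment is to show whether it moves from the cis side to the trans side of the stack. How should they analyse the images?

**Which detail matters most?**

The assignment concerns only cis-to-trans movement, which a short time course can show.

**When would stopping at 30 minutes mislead?**

It could mislead anyone claiming bypass of the trans-Golgi network, because cargo in human ministacks can seem stalled at GalT yet arrive there later. Results vary between labs, so that claim would need checking in their own cells, with at least a 60-minute chase and immuno-electron microscopy.

**What should the class do?**

They should keep the schedule, plot reporter position against time, and read a shift from GM130 towards GalT as cis-to-trans movement.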